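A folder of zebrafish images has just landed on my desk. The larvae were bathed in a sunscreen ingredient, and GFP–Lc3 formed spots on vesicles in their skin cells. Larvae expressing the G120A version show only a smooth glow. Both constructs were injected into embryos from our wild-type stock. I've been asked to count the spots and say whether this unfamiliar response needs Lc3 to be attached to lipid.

These fish still lipidate their own Lc3, which could crowd out the mutant, so a smooth glow leaves the question open. That worry comes from limited cell-culture evidence, and I need to test it here.

I'll express each reporter in atg5-null larvae and wild-type siblings, confirming that nulls lack Lc3-II at the imaging age. For each pairing, I'll subtract vehicle counts from exposed counts. Recruitment of both reporters to vesicles in nulls would make lipidation dispensable. Recruitment of neither, with vesicles still present, would support a requirement.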